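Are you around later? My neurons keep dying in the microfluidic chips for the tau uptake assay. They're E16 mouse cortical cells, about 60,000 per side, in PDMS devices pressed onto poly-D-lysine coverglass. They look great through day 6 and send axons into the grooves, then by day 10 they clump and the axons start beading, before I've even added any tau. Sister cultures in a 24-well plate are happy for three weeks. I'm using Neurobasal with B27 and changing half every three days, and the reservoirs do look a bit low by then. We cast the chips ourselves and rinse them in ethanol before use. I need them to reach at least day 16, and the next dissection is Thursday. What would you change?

My best bet is evaporation. Chips hold so little medium that visibly low reservoirs can mean a substantial rise in osmolality, and half changes let it accumulate. Next come uncured PDMS leaching into the channels and poor adhesion. You can tackle all three for Thursday.

1. Keep the chips in a covered dish inside a larger one containing sterile water, at the back of the incubator, and check the water pan. Fill the reservoirs fully, usually 150 to 200 µL each, and inspect them daily.
2. Change a third to half of the medium every two days, using warm, equilibrated medium with 0.5 mM GlutaMAX. Pipette only from the reservoirs, and leave a small volume difference between connected wells so fresh medium reaches the cells.
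3. Clean the PDMS more thoroughly, since a rinse removes little uncured material. Cure at 65 to 70 °C overnight, soak in ethanol for several hours with a few changes, wash well in water, then autoclave and dry completely, because PDMS retains ethanol.
4. Coat clean glass overnight with 0.1 to 0.5 mg/mL poly-D-lysine, wash three times in water, and dry before assembly. Then add 5 to 10 µg/mL laminin through the channels for two hours. Keep your cell number, since the first week looks good.

The quickest check is to compare the osmolality of three-day-old chip medium with medium from the plate. A rise of more than about 10% supports evaporation. Without an osmometer, weigh a medium-filled chip before and after three days in the incubator.

On Thursday, humidify everything, but prepare a few chips the old way to see whether cleaning and coating matter. Also put PDMS offcuts in two sister wells, where death would implicate leaching.

If you can get them, run a couple of commercial chips as insurance for day 16. Should yours still decline, feed with half astrocyte-conditioned medium, or conditioned medium from your healthy sister cultures.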